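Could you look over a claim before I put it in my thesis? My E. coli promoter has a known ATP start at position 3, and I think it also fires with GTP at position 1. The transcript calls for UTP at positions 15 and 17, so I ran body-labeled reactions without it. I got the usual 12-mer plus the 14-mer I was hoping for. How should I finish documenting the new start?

Identify the 14-mer's 5′ end before claiming a second start. Withholding UTP makes an imperfect barrier, and RNA from position 3 that escapes to the stop at 17 is also 14 nucleotides long.

Replace the body label with [γ-32P]ATP, which stays only on chains begun with ATP. Avoid phosphatase, and run inactive polymerase to check for kinase labeling. Polymerase-dependent signal in the 14-mer means your known start contributes to it. A parallel [γ-32P]GTP reaction can support the new start but cannot exclude a mixture. Meanwhile, describe that band as an upper limit on upstream initiation.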